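When two functions share a structure, a change aimed at one can disable both.

The Rev protein of an equine virus exports RNA from the nucleus. A mutation used to stop Rev molecules from associating also disturbs their nuclear localization. Export then fails even for RNAs that need little association.

Similarly, antibodies against a gap in HIV's sugar coat are identified by a mutation that fills the gap. It also blocks antibodies to an adjoining site, which get counted with them. In both cases, the intended target receives too much credit.

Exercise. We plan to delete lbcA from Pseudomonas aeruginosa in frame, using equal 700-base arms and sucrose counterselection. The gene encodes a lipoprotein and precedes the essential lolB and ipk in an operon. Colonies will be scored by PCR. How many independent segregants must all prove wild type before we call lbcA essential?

Solution. This deletion also removes something with a possible second job, since coding DNA can contain promoters or stabilize a transcript. Downstream expression corresponds to Rev's localization or the adjoining antibody site, and losing it would kill the mutant. Finding no deletions among 60 segregants limits their frequency to about 5%, at 95% confidence, but no number shows that LbcA itself is needed.

Preserving the frame does not guarantee safety. On evidence from one strain, lbcA resists in-frame deletion but accepts the gentamicin cassette aacC1, only in the operon's direction, possibly because its promoter sustains the neighbors. Build that replacement before enlarging the screen. Include the cassette's promoter, omit any terminator, preserve lolB's ribosome-binding site and start codon, counterselect with gentamicin present, and leave the cassette in.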